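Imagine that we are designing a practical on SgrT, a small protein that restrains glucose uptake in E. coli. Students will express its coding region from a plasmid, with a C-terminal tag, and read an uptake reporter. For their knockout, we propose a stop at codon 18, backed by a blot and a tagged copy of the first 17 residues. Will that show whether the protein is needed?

Not by itself. Put a stop at codon 21 of plasmid-borne Puumala virus NSs and the tagged bands vanish, yet it inhibits an interferon reporter as well as ever. Its leftover peptide, supplied with a tag, does nothing. Would SgrT do that? We have to ask the cells. Our students will assay four plasmids together: wild type, empty vector, the exact codon 18 mutant with its peptide unfused, and a matching codon 2 stop checked for downstream products. We will write "null" on the codon 18 tube only if those last two agree.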